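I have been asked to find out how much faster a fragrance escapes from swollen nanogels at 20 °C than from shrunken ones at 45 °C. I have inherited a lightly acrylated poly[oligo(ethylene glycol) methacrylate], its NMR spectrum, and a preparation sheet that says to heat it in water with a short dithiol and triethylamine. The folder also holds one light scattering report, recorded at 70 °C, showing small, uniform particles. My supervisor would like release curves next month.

My comparison assumes that particles still exist at 20 °C, and that report cannot tell me so. This polymer aggregates when hot even without crosslinks. Collapse from water may strand the reagents outside, in which case my fast release would really be the carrier dissolving.

I will cool some old material to see, and make my working batch with all three ingredients premixed in tetrahydrofuran (THF). I need polymer at 0.5 mg/mL, half a mole of dithiol per mole of acrylate found by NMR, and catalytic triethylamine. That fresh mixture goes dropwise into three volumes of vigorously stirred deionized water at 70 °C, then stays there for two hours, vented in the hood. I cannot rely on soaking extra dithiol into the old particles.

The trapping explanation is unproven and the recipe rests on one polymer, so I will follow diameter and scattering intensity through cooling and reheating. If the signal disappears, I will revisit the acrylate figure and reagent amounts. I will load fragrance only once a batch swells and shrinks reversibly.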